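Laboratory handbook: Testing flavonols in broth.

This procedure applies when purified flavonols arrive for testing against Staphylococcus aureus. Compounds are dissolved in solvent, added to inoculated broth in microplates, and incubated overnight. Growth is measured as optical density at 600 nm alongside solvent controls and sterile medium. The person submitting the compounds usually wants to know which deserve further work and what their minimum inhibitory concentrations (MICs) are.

A quick test at one high dose can label an active compound inactive. Certain flavonols prevent growth over just one or two dilutions, and cultures grow again at two to four times the MIC.

1. Prepare every compound at 8, 16, 32, 64, 128, 256 and 512 µg/mL, and read all wells. This matters most, because wider spacing can skip a window. Keep the top doses, since some compounds need them.

2. Hold solvent constant and locate each compound's range separately. Varying solvent confounds the response, and related compounds are unreliable guides. Kaempferol and galangin can reverse, whereas myricetin can kill at high doses without regrowth.

3. Include a cell-free compound blank at each dose, because color and precipitate can resemble growth. Calculate percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

4. Advance compounds that inhibit at any dose, using 50% as a starting cutoff. Do not average doses or force a sigmoid fit, as either can erase a window.

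5. Measure the MIC in a full twofold series, such as 2–512 µg/mL, extending downward if the lowest well is inhibited. Report the lowest concentration that reproducibly prevents growth and any higher ones that allow it, so nobody assumes that more will work.

6. Repeat any reversing series with hourly OD600 readings for 24 hours. Reproducible curves distinguish a real window from a pipetting error and expose temporary inhibition.

7. Reserve "MIC > X" for growth throughout a series. For growth at a lone dose, write "no inhibition at X µg/mL after T hours; MIC not determined," because lower doses remain untested.

The evidence for reversal is narrow, and its cause is unsettled, although precipitation or aggregation is plausible. Laboratories obtain different results even with the same compound, so verify each one against our strains.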